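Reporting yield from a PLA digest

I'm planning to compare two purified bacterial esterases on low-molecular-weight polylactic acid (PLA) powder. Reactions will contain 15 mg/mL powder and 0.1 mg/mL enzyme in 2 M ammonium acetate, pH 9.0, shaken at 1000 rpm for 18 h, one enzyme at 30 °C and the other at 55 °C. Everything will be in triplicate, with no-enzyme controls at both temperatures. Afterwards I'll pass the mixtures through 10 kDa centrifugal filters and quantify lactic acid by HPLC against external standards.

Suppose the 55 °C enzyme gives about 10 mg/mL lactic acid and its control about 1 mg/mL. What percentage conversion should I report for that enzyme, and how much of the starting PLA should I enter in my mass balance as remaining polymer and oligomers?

Let's follow the lactyl units. At 72 g/mol, 15 mg/mL PLA supplies about 208 mM, ignoring end groups. Hydrolysis adds water, so complete conversion gives 18.75 mg/mL lactic acid. Our 10 mg/mL is 111 mM, accounting for 8 mg/mL of PLA.

Where else could those units go? Solids stay on the filter, while small oligomers pass through uncounted, but both belong in the remainder. Lactate itself should pass freely.

The buffer offers another exit. At pH 9, 2 M ammonium acetate contains very roughly 0.5 M free ammonia, which attacks esters to give lactamide and amide-ended oligomers. Ammonia is a much better nucleophile than water and vastly outnumbers hydroxide here, so over 18 h at 55 °C we should expect ammonolysis to rival background hydrolysis. That background already yields 1 mg/mL, and an amide yield of similar size would shift our remainder by over a tenth. The enzyme could increase it by releasing accessible soluble oligomers, or if ammonia intercepts its acyl intermediate. Subtracting the control cannot recover this material, because we count lactamide in neither sample.

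We can therefore report a 53% lactic acid yield, or about 48% after control subtraction, but total depolymerization is probably higher. The remaining 7 mg/mL (47%) should be entered as "not recovered as lactic acid", which is only an upper limit on polymer and oligomers. To get their actual amount, we need to measure lactamide against its own standard in digests and controls, weigh the washed, dried solids, and quantify soluble oligomers.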